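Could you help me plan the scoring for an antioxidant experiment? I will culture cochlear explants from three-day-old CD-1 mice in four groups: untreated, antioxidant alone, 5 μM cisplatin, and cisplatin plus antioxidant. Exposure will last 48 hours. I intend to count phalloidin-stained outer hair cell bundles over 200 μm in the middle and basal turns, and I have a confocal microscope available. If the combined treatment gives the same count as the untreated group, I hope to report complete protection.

A quick bundle count could show complete protection when some of the counted cells are no longer intact. In newborn CD-1 explants, your cisplatin exposure leaves somewhat under one outer hair cell in ten with a bundle on the surface but no detectable body below. Phalloidin scoring accepts those remnants, and an error of that size can separate full rescue from partial rescue.

The essential change is to require both a bundle and a body, in all four groups.

1. Fix and permeabilize the explants at the end of the exposure.
2. Label cell bodies with rabbit anti-myosin VIIa at 1:1000, followed by Alexa Fluor 488 anti-rabbit antibody at 1:500.
3. Label bundles with TRITC phalloidin at 1:1000, and add a nuclear dye.
4. Collect confocal stacks over your 200 μm lengths, at matched positions, from the bundles down to the supporting cell layer.
5. Follow each bundle downward and count the cell only if a labeled body is attached. Record bundles without bodies separately.
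6. If an unlabeled space beneath a bundle holds a healthy nucleus above the supporting cells, try a second body marker before calling that cell lost.
7. Compare the number of cells with both parts per 200 μm between groups, turn by turn.

Do not save effort by double-staining only the cisplatin group or by subtracting a fixed percentage. The share of bodiless bundles in your controls and with your antioxidant has to come from those explants themselves.

This count removes bundles lacking a detectable body, although it has yet to be shown to track true survival more closely, so describe the result as cells retaining both structures. Claim complete protection on that measure only if the combined group matches the untreated group, with an uncertainty narrow enough to exclude a loss you would care about.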